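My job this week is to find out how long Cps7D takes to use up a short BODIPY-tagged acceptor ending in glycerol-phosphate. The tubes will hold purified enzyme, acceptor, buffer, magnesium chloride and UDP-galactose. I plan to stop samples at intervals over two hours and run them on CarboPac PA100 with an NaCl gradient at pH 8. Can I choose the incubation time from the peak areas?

Retention hides growth when a short acceptor gains complete repeats, because galactose's earlier shift roughly cancels glycerol-phosphate's later one. That requires both donors, and my tubes contain only UDP-galactose. The enzyme can add one galactose and must then stop. This single transfer gives a visible shift to earlier elution, with nothing to offset it.

So the usual HPLC analysis is right. I'll integrate the starting peak and the earlier product peak, plot product area over their sum, and choose the first time point at which the acceptor is essentially gone.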